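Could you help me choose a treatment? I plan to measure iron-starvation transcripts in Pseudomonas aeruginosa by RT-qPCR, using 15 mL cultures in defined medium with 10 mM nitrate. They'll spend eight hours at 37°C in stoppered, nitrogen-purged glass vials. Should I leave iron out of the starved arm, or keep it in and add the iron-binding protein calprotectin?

Consider what else the missing nutrient does. A response takes energy, and when you withhold something that cells need to obtain energy, they may become too inactive to signal the shortage.

Your cells will live by nitrate respiration, which requires a lot of iron. That is probably why omission can nearly stop their growth while barely raising PrrF or pvdS. You could end up with thin, iron-poor cultures and conclude that these genes hardly respond to iron without oxygen.

I'd take the second route. Poor growth and low cellular iron don't establish a starvation response, whereas calprotectin in replete medium can permit growth and raise both transcripts tens of times over, perhaps because some iron remains obtainable. Give both arms 5 µM Fe(II) and 1 mM calcium, which the protein needs for tight binding. Inoculate at OD600 0.05 from a replete preculture, with 10 µM calprotectin in one arm and equal buffer in the other. It also binds other metals, so follow znuA and mntH2. Results differ between labs, so first try both treatments and check for continued growth together with induction of PrrF, feoB and phuR.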